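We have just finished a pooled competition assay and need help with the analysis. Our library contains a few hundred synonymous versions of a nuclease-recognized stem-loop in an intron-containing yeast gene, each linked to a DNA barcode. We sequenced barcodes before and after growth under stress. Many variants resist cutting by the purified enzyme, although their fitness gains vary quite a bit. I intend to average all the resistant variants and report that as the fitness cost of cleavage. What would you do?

Variants that all resist cutting and encode the same protein still differ in fitness, and they sit in a gene with a splice donor. Some may have gained an acceptor that directs their RNA into spliceosome-mediated decay. Neither DNA barcodes nor a purified nuclease would reveal this, and averaging those variants in would make cleavage look less costly than it is.

Begin by annotating every variant in its flanking sequence. Flag new occurrences of a pyrimidine followed by adenine and guanine, giving priority to those downstream of a donor, a plausible branch point and a pyrimidine-rich run. Count cryptic donors in coding sequence too. Ask whether flagged variants gain less fitness, and exclude such codons from future libraries.

Next, add a benchmark made another way, by barcoding an in-frame deletion of a few codons at the loop. Establish that its protein is functional. Any gap between it and the synonymous variants needs explaining before you average.

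Rebuild several flagged and unflagged variants individually. Place RT-PCR primers before the donor and past both the stem-loop and all native acceptors, then sequence unexpected amplicons. Weakening the nuclear exosome makes unstable ones easier to catch. Check by northern blot that cutting is also lost in cells.

Now compete donor-disabled versions of those variants, the wild type and the deletion alongside their parents. The telling result is that poor variants rise to the deletion's fitness while the wild type barely moves. The donor-disabled deletion helps account for lost native splicing and altered nuclear retention.

Calculate the cost from alleles that form no new junctions. Synonymous variants that pass this check and agree with the deletion can be pooled.

Run this at mild and harsh stress, sampling full-length RNA and both pathways' intermediates early and late. Harsh conditions may require both routes to be blocked, and splicing-mediated decay can briefly stall after salt shock.

This effect is known from a single yeast gene and its frequency is unknown, so treat each flag as a candidate until you have tested it.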